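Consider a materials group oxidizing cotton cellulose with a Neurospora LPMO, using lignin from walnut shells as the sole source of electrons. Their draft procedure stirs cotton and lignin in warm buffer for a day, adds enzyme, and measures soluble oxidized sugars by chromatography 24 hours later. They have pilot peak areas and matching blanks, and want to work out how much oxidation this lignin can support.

The only donor spends a day wet and warm before meeting enzyme. Peak area equals background plus product, and product depends on electrons apparently relayed by soluble phenolics. Write A = B + hF, where B is background, F is fresh-mixture signal and h is the waiting factor. Even with nothing discarded, h can fall below one, so subtracting blanks may underestimate F. Make h one by combining dry lignin, cotton, buffer and enzyme together. Evidence is sparse and inconsistent across laboratories, so measure h = (held − blank)/(fresh − blank) in replicate, with equal enzyme time.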